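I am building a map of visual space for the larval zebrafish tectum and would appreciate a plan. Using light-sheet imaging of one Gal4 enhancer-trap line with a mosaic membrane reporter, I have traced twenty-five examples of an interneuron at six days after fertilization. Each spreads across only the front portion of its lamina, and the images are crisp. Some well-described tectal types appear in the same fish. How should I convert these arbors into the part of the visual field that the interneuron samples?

Confirm the arbor's extent before converting it. A driver may shorten the cells it labels, and twenty-five crisp examples from one line would all share that fault. A cell that normally spans the lamina could then seem specialized for frontal vision. Support for this effect is slim and comes from flies, so test it in your fish.

1. Divide arbor length by lamina length, and check the edges against a neuropil counterstain. Variable edges unrelated to landmarks are suspicious.
2. Compare the well-described types with age-matched examples from other lines. Shortening of several types only in yours points to the line.
3. Label the interneuron with an unrelated driver, keeping the reporter and protocol constant, or find it by electron microscopy in another genotype. Recognize it by soma, primary neurite and lamina, ignoring its width.
4. Project the independently confirmed extent onto your retinotopic map. Without confirmation, map both partial and full coverage, and flag yours as a possible underestimate.

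Report that the cells came from one line, and keep any frontal subtype putative meanwhile.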